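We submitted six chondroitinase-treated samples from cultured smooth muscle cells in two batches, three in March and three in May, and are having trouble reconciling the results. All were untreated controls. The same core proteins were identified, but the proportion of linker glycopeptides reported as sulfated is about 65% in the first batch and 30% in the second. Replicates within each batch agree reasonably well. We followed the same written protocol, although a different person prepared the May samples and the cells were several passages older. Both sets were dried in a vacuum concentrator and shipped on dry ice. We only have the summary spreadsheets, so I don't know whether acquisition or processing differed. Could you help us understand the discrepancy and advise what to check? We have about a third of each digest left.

I would suspect a technical difference first, although batch, operator and passage all changed together, so the spreadsheets cannot identify the cause.

The first possibility is acquisition or processing. Sulfate is lost extensively during collisional fragmentation, so assignments based on fragments undercount it. It appears largely to survive gentle nanospray, even in positive mode, so count it from the intact precursor mass. Ask the facility for the raw files, methods, search settings and definition of the percentage, since spectral counts and peak areas can disagree considerably. Have all six reprocessed together, comparing precursor areas for the same peptides. Source loss can vary with the setup, so overlay precursor chromatograms 79.9568 Da apart. Separate peaks support real glycoforms, while unsulfated signal that exactly tracks its sulfated counterpart suggests in-source loss and, if substantial, calls for gentler source settings.

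Next is preparation. Warm, acidic drying can remove sulfate, and incomplete digestion changes which glycopeptides are detected. Compare what each person actually did, including acid concentration, drying temperature and time, and enzyme lot. In future, dry without heat and stop promptly.

Passage or confluence could also have changed sulfation genuinely.

If reprocessing does not close the gap, run half of each remaining digest in one randomized sequence. Agreement points to the original measurements, unless the March samples have lost sulfate in storage. A persistent gap points to preparation or biology, which you can separate by having both people prepare split samples of early and late passage cultures. Until then, avoid pooling the batches or reporting the difference as biological.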